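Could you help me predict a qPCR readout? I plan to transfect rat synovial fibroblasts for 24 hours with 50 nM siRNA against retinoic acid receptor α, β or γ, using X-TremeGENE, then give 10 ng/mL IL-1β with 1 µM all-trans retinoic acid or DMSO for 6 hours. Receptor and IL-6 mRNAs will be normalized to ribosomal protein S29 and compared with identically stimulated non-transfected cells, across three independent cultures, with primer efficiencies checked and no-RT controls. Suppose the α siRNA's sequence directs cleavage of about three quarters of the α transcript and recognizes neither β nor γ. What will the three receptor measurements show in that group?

Let's start with what siRNA needs: delivery, working silencing machinery and time. Primary fibroblasts can be harder to transfect than the cell lines on which these methods were optimized, but our assumption of three-quarters cleavage already covers delivery. Since we are measuring mRNA, roughly 30 hours is enough.

Our comparator is non-transfected, so could the reagent or the duplex itself move the receptors? Primary fibroblasts retain innate RNA sensing, but short synthetic duplexes at 50 nM usually provoke little response. To mimic this knockdown, the treatment would have to lower α fourfold relative to S29 while sparing its relatives. Modest shifts are much more plausible. The β and γ siRNA groups let us check this, since they also receive reagent and duplex, and a non-targeting siRNA would make that check cleaner.

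We should also ask whether the three genes are independent. The β gene is induced by retinoic acid through these receptors, so losing α could blunt its induction without any cross-recognition. However, we still have γ, residual α, protein made before the knockdown and a saturating ligand dose. A modest dip is possible, but a collapse is unlikely.

We therefore expect α at roughly 25% of the matched non-transfected value, about two cycles later after normalization, with β and γ near 100%. That applies with either DMSO or retinoic acid. Retinoic acid will probably raise β in both transfected and control cells, and any small shortfall confined to that condition would suggest reduced induction.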